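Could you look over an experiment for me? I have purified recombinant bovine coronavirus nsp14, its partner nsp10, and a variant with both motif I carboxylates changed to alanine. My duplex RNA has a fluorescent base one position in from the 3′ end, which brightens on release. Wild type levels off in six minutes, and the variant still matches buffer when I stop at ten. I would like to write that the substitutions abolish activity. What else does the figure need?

Writing "abolished" now could mistake a delay for a dead enzyme. Your reporter is released only by the second excision, so a slow enzyme may still be in its lag at ten minutes.

Precedent cannot settle this. The corresponding SARS-CoV-2 mutant, D90A/E92A, may give a slow, nsp10-dependent rise with 2-aminopurine, but that evidence is thin, and other labs detect nothing by FRET or gels even with ample enzyme. Nobody knows why, so test your own protein as follows.

1. Use separately purified subunits. Start with 10 µM duplex, 0.1 µM nsp14, 1 µM nsp10 and 2 mM magnesium at 30°C. For 2-aminopurine, excite at 310 nm and read at 380 nm.
2. Above all, extend the read. Try an hour as a pilot, with enzyme-free substrate defining zero. A weak enzyme keeps working long after wild type runs out of RNA.
3. At matched concentrations, run nsp10 alone, each nsp14 alone, and each mixture. A rise that appears only on mixing supports intrinsic catalysis, while a comparable rise from one component suggests contaminating RNase. Wild-type carryover would also respond to nsp10, so this test cannot exclude it.
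4. Measure equimolar standards of intact RNA and free reporter, then calculate conversion as (F − F_RNA)/(F_free − F_RNA).
5. Compare the lags and the linear slopes that follow, dividing each slope by enzyme concentration. A late endpoint would flatter a slow variant.
6. Check the same preparation by FRET or on a gel.

Your variant may well stay flat. If it does, write "activity was not detected" and give the conditions, read length and detection limit. If it rises, show the single-protein traces beside it.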